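Reading hastily, I would take a blank site on an influenza antibody map to mean that vaccination boosted nothing there. But the mapping uses single-armed antibody fragments, and weak binders possibly drop off the viral protein during purification, before the electron microscope sees them.

Similarly, the bacterial enzyme formate hydrogenlyase emerges from purification under a hydrogen-containing atmosphere almost without one loosely attached subunit, possibly because hydrogen loosens it further. Both preparations report only what held on.

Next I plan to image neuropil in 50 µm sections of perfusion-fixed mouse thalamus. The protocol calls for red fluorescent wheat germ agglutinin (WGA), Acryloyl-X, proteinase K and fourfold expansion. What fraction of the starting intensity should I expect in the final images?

My label must also hold on through processing, and anything insecure will be undercounted. WGA corresponds to the departing fragment or subunit, although its trouble is probably too few lysines for Acryloyl-X to couple. I could get far less than 1/64, and mistake dense neuropil for empty space. The antibody figure of half retained doesn't apply. Since reports conflict, I'll check integrated signal in the same volume before and after expansion.

Swapping antigens or atmospheres has no equivalent here, so I'll give the pattern its own anchor from the outset. I'll try overnight biotinylated WGA (5–20 µg/mL), wash, then add overnight acrylamide-modified streptavidin (10–20 µg/mL), which copolymerizes during gelation. After digestion and washing, I'll reveal it with about 1 µM biotin-coupled fluorophore.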